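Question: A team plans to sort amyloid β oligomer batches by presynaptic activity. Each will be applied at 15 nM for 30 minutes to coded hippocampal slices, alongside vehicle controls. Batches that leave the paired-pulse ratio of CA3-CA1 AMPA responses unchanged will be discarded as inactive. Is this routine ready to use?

Model answer: The test assumes that the sample leaves the measuring device alone. Anything acting on both a process and its reporter can produce opposing shifts that resemble inactivity.

Here, extra release should lower the ratio, while desensitization of resting AMPA receptors might raise it. Active batches could be thrown away. Such masking is unreplicated, and labs dispute whether desensitization ordinarily depresses the ratio, so the team must check its own slices.

The routine needs revising, because an unchanged ratio cannot exclude altered release. Before rejecting a batch, measure release with FM1-43 or pHluorin imaging. Hold the dose fixed, since low doses can increase release and higher ones reduce it. As supporting evidence, repeat the recordings with desensitization blocked by 100 µM cyclothiazide in both oligomer and vehicle groups, measuring the drug's own effect against time-matched slices without it.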